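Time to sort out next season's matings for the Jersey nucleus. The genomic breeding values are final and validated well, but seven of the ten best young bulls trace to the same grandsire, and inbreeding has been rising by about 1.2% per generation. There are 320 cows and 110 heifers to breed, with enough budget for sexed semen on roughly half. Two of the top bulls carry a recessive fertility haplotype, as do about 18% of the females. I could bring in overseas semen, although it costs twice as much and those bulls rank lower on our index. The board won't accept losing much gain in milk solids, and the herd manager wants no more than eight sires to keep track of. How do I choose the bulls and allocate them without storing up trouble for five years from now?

Use optimum contribution selection, which maximises gain while limiting average coancestry. Aim for inbreeding of about 0.5 to 0.75% per generation, with 1% as the ceiling. Avoiding related matings alone only postpones the problem.

Give AlphaMate or MateSel your best 30 to 40 bulls, several overseas candidates and all 430 females, using genomic relationships and an eight-sire limit. As a starting point, I'd use three bulls from the dominant family for at most 40% of matings, four from other families and one overseas bull for about 10%, with none exceeding 65 to 70 females. Import only if he is genomically less related, since Jersey pedigrees overlap internationally. Otherwise, use another local family.

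Then allocate mates to minimise calf inbreeding and prohibit carrier-to-carrier matings. Used randomly, a carrier bull would produce about 4.5% affected embryos. Keep both if they earn their places, but use them on tested non-carriers, cap them at about 20% of matings combined, and favour their non-carrier sons.

Put sexed semen on the heifers and roughly 100 of the best fertile cows, keeping conventional semen for bull dams across several families so your next bulls are more diverse.

Show the board predicted milk solids gain at 0.5, 0.75 and 1% inbreeding. The first reductions usually cost little, and inbreeding itself depresses yield and fertility. Rerun the plan annually.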